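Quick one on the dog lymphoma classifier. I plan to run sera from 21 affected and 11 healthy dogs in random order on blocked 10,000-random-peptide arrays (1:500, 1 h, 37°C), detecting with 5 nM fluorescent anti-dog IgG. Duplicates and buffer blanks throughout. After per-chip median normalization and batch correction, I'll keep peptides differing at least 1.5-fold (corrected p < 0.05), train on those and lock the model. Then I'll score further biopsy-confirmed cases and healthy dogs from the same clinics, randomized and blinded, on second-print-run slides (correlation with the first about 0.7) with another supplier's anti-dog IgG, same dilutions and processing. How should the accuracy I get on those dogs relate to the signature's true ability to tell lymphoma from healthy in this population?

My first thought is what this method was built around: human and mouse sera, with abundant, stable IgG that binds random peptides reproducibly and that a secondary antibody can report. Dog serum has those properties, and I have a species-matched secondary, so I see no problem with the material.

The method also relies on each spot meaning the same thing from run to run. Could new slides and a new secondary scramble the pattern? A correlation of 0.7 implies real peptide-level change, and suppliers may weight IgG subclasses differently. But the sequences are unchanged, normalization removes overall brightness, and batch correction reduces peptide offsets. To erase the signature, the remaining shifts would have to oppose many 1.5-fold differences together, whereas I would expect mostly scattered changes that average out. Randomization also keeps them from tracking diagnosis.

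I also wonder about overfitting, with 10,000 peptides and 32 dogs. That would flatter the training accuracy, but the new dogs play no part in selection or fitting.

So I expect your accuracy to be a fair estimate of the locked signature's ability to separate lymphoma from healthy dogs at these clinics, within sampling error and perhaps slightly conservative because of the reagent changes. Keep diagnosis labels out of the validation batch correction.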